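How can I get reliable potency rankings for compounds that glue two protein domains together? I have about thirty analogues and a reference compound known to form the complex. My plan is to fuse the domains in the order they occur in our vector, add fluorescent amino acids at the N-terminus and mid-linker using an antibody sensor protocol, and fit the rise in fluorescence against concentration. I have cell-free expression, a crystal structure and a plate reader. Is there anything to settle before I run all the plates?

Settle the sensor layout first. A small response makes EC50 values uncertain, and both your domain order and your second dye could shrink it.

1. Count the tryptophans in each domain and use the structure to see which the dye could reach. Put the richer domain first, since quenching depends on close contact.

2. Use just one amber codon, in a short N-terminal tag. A linker dye can lower the response, possibly through quenching between dyes that binding never relieves. Double suppression also costs yield, but making more protein would not fix the weaker response.

3. Follow the tag with about eight flexible residues, and join the domains with about fifteen. Purify through a C-terminal tag to exclude truncated chains.

4. Begin with ATTO520. These preferences come from one domain pair in buffer and their mechanisms are inferred, so compare both orders and other dyes if you can.

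5. Measure fluorescence without compound (F0) and with saturating reference compound (Fsat), including a solvent control. Conditions suited to rapamycin sensors are 0.5 nM protein in PBS with 0.05% Tween 20 and 1% BSA at 25 °C. Check how long your own signal takes to level off.

6. Measure the same protein concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). The ceiling on brightening is about Fden/F0, and the fraction of quenching released is (Fsat − F0)/(Fden − F0).

7. If the ceiling is near one, change the dye or move it. If the ceiling is high and little is released, work on release instead of adding quenchers. Never treat the ceiling as your assay window, because even a good construct may brighten by only about half.

8. Titrate the reference and fit a four-parameter logistic curve to confirm saturation. Then titrate the analogues in replicate, check each for its own fluorescence, and rank their EC50 values with confidence intervals.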